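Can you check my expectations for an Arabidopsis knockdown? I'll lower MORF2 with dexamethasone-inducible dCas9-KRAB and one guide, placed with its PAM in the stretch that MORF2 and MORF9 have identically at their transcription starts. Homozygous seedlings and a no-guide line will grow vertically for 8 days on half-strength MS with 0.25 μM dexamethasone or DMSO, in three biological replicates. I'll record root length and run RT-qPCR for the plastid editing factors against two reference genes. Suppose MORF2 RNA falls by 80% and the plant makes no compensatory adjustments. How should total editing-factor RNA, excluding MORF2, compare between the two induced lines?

If the guide acted only on MORF2, then without compensation you would expect the remaining editing-factor RNA to be equal in the two induced lines. Your guide, however, has the same target and PAM at the MORF9 transcription start. dCas9-KRAB cannot distinguish those sites, and both are well placed for repression. MORF9 is itself a plastid editing factor, so it remains in your total after MORF2 is excluded. The no-guide line shares the dexamethasone and repressor, but keeps its normal MORF9 expression.

MORF9 need not fall by exactly 80%, because accessibility and promoter context may differ. Its effect on the total also depends on its share of the RNA, so examine each transcript separately. Any root phenotype would reflect a probable double knockdown, and isolating MORF2 requires a guide in sequence unique to it.

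Expect total editing-factor RNA excluding MORF2 to be lower in the induced guide line, by approximately the amount of MORF9 RNA lost.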